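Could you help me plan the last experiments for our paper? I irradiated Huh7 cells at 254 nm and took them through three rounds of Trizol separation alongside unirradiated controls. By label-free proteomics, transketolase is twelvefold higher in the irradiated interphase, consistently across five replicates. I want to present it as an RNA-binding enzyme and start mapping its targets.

Free protein reaches the interphase in greater amounts when crosslinked complexes are present, so your separate controls underestimate background. Even reproducible twelvefold enrichment makes transketolase only a UV-enriched candidate.

Before mapping targets, label cells by SILAC, irradiate one population, and combine equal amounts before extraction, so both share the same carryover. Look for an irradiated excess of at least threefold, which means half the recovered protein is bound. Then immunoblot equal purified aliquots with and without RNase. Claim binding only if digestion strengthens the normal-mass band. Otherwise, binding remains unproven.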